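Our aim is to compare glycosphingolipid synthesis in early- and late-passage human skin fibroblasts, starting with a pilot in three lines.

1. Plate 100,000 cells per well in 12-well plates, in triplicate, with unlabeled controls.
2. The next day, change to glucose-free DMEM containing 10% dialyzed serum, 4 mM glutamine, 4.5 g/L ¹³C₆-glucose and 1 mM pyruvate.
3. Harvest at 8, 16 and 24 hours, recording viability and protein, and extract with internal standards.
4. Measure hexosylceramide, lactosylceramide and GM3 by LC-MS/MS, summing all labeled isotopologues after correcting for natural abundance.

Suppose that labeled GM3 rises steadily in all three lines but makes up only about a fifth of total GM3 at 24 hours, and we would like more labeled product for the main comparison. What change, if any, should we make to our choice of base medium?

At 4.5 g/L, the labeled glucose is about 25 mM, well above what fibroblasts need to run uptake and phosphorylation near capacity. With 100,000 cells in roughly a millilitre, I would not expect them to use more than a modest part of it in a day. Adding more should raise the osmolarity without making appreciably more GM3, and I see no reason that lowering it would increase labeling either.

I next wonder whether unlabeled carbon is competing. The glucose-free base and dialyzed serum remove the important outside sources of unlabeled sugar. Pyruvate, glutamine and the serine in DMEM can dilute the label in the ceramide or parts of the sialic acid, which makes a leaner medium tempting. But the outline sums all labeled isotopologues, so a GM3 molecule counts as long as its glucose or galactose is labeled. Those residues come from sugar nucleotide pools that should become heavily labeled within hours. Removing pyruvate would mostly shift already labeled molecules to higher masses, while removing serine could restrict sphingolipid synthesis. Either might also stress late-passage cells more than early ones and distort the comparison.

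The steady rise in all three lines argues against the medium running out or synthesis stalling. I read the one fifth as new material entering a large, slowly replaced pool of existing GM3. If I treat that as simple exponential replacement, 20% at 24 hours becomes about 36% at 48 hours and about 50% at 72. Those are rough expectations, but they suggest plenty of room before labeling flattens and begins to hide differences between the groups.

A longer incubation does give early-passage cells more time to divide, and growth raises the labeled fraction even when turnover is unchanged. I would therefore report the amount of labeled GM3 per unit protein alongside the fraction, which the planned internal standards and protein measurements already allow.

I am fairly confident that the base medium is right, and I would keep it unchanged. To get more labeled product in the main comparison, I would extend the final harvest to 48 hours and retain the earlier points for estimating the rate.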